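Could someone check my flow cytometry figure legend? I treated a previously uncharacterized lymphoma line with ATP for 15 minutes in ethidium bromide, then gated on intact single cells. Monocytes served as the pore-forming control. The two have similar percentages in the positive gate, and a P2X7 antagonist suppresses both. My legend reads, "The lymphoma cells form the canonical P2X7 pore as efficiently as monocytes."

Your only permeability probe is ethidium, read at a single time. It is small enough to enter without the canonical pore, and slow cells can reach the same gate by 15 minutes. The antagonist shows P2X7 dependence, but says nothing about what else can enter. Run parallel tubes with ethidium and the larger TO-PRO-3, keeping vehicle and antagonist controls. Acquire continuously at 37°C and compare onset with the monocytes. Claim the pore only if both dyes show antagonist-sensitive entry. If only monocytes admit TO-PRO-3, write "ethidium permeability without detectable large-pore formation under these conditions."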